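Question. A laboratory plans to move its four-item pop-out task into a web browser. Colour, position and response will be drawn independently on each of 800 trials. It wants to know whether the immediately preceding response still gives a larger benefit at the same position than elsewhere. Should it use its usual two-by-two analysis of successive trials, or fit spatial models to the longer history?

Model answer. The usual analysis inspects one delay, and so cannot describe an effect's whole course. This matters when someone claims that priming is wholly position-specific, because older responses can help at other positions even when the latest does not.

Such transfer may well occur here. However, the laboratory asks only about the immediately preceding response. Since trials are drawn independently, older matches are balanced on average across the four cells. They add noise without biasing the contrast, and mapping them would answer a different question.

The two-by-two analysis is therefore the one to use. For each participant, calculate the switch-minus-repeat benefit at repeated and changed positions, then test the difference and report its confidence interval.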